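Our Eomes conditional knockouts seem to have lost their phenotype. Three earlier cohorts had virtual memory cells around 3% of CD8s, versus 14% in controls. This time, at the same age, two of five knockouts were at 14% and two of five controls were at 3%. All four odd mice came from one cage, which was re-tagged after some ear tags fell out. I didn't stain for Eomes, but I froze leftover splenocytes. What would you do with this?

Those four mice were almost certainly swapped at re-tagging. Two knockouts with exactly the control value and two controls with exactly the knockout value, all in that one cage, is what mixed-up identities would produce. Failed deletion could explain normal-looking knockouts, but it wouldn't put controls at 3%.

I'd confirm it by genotyping the frozen splenocytes from all ten mice, coded so that whoever scores them doesn't know the flow results. A few hundred thousand cells each is plenty for DNA. Run PCRs for Cre and the floxed Eomes allele, plus the deleted allele if you have that assay, with the six unaffected mice as references. Use the splenocytes rather than the original ear or tail biopsies, because only the splenocytes are tied to your flow files. Assuming your controls are Cre negative, the two at 3% should turn out Cre positive and the two at 14% Cre negative. With a T cell Cre, true knockouts will still show a floxed band from the other spleen cells.

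If the cells were frozen viably, stain the rest for viability, CD3, CD8, CD44, CD122, CD49d and Eomes using a transcription factor buffer kit. Compare Eomes within the CD44 high, CD122 high CD8s, where controls should be clearly positive. This also covers the less likely outcome that a mouse at 14% really is Cre positive, in which case retained Eomes would indicate escape from deletion.

If the genotypes confirm the swap, reassign the mice, document the correction and keep the cohort. If you can't establish identity, exclude the whole re-tagged cage and say why, since relabeling by phenotype would be circular. Re-genotype any surviving cagemates before they're used or bred, and in future take a tail snip at harvest so that every data file has its own DNA to check.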